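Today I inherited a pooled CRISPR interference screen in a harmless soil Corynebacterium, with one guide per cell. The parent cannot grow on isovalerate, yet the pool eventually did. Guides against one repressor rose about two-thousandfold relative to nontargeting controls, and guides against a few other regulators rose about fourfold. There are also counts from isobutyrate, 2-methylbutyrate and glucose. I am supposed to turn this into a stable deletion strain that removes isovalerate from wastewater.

Those controls were not dividing, so two-thousandfold could still mean miserable growth. One guide per cell also leaves combinations untested. I will search the reproducible fourfold hits for a repressor that climbs sharply on the other branched acids, stays flat on glucose, and borders genes complementing the winner's likely targets. Then I will delete it, the winner, and both in one round, since a useless single might be essential in the double. Such pairing has little precedent, so replicated growth curves must show whether the double beats both singles.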